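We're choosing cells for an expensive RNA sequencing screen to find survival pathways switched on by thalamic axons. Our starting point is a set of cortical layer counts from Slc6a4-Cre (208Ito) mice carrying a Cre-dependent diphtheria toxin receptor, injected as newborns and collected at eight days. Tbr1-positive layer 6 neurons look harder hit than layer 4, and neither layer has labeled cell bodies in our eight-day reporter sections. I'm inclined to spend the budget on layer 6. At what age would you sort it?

Hold off on layer 6, because you could end up sequencing a response to the toxin. This driver labels it weakly in newborns, and the signal is gone a week later even though the DNA stays recombined. A little receptor suffices, so losing around half of those neurons need not reflect thalamic dependence.

Before ordering libraries, section newborn reporter brains and flag everything faintly positive, looking particularly at layer 6 and the raphe. Then stain for cell death and microglia daily through day eight. Watch for a brief deep-layer peak near days five and six, though the evidence for that window is slim.

Recount all layers in equal-width strips as 100 × ablated / toxin-treated Cre-negative littermate counts. Layers 2/3 and 5 can check specificity if they are blank at birth.

Layer 4 is the better candidate. Confirm that its deficit appears when you electroporate the receptor into thalamus at embryonic day 11.5 and dose at birth, but not when cortical electroporation depletes layer 6 alone. Then sort shortly before its decline. Layer 6 might also need thalamic connections, but this cross cannot isolate that effect.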